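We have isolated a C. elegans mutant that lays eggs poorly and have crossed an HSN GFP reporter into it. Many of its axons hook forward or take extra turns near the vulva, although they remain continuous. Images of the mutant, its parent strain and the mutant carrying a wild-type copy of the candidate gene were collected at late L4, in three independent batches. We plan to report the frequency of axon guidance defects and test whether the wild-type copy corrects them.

Images like these arise as the HSN builds its axon during larval life. The growing tip travels ventrally to the nerve cord and then toward the head, and the axon left behind records its route. A tip that steers wrongly leaves a hook or detour.

Similar shapes can also appear after normal outgrowth. In APOE4 worms, axons that nearly all look normal at L4 are often kinked by adult day 3, and calling those kinks guidance errors would discard a sign of adult dysfunction. Our images were taken at L4. The detours already exist before adulthood, so adult deterioration cannot explain them, and the ordinary developmental reading applies. Larvae also carry no hatching offspring, so sterilization is unnecessary.

We will proceed with standard guidance scoring.

1. We will confirm each animal's stage from vulval shape, so that slow growth is not mistaken for failed extension.
2. We will define normal routes from the parent strain, accepting both a direct ventral projection and a short anterior run followed by a ventral turn.
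3. We will shuffle and code the images, then score the HSN nearer the objective in each animal. Untraceable axons will be listed separately by strain.
4. We will record a guidance defect when the axon takes an extra turn, hooks, heads in the wrong direction or runs laterally without joining the cord.
5. We will measure soma distance from the vulva and nerve cord, reporting misplaced cells separately because position can affect the route.
6. We will divide defective axons by scored axons for each strain, give 95% confidence intervals, and check that the batches agree.
7. We will compare mutant with parent, and mutant with the transgenic line, by chi-squared test, using Fisher's exact test if expected counts are small.

An excess in the mutant will be reported as a developmental guidance defect. A return toward the parental frequency with the wild-type copy will support the candidate gene as its cause.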